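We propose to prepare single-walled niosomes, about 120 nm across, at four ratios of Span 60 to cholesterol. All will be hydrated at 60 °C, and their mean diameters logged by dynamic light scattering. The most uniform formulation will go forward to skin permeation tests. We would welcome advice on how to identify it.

Your choice turns on a distribution's width, and the handiest estimate will come from a signal dominated by its largest members. Such estimates can react to rare lumps while overlooking plentiful small objects. This probably explains why the light scattering polydispersity index (PDI) can misorder polymer vesicles, with 0.08 belonging to a broader batch than 0.13. I suspect niosomes are vulnerable too, so you could select a mixture of vesicles and small particles as your best formulation.

Don't accept a PDI below 0.1 as proof of uniformity, or quote its square root as the width. Examine all four by transmission electron microscopy, preferably cryogenic, for mixed structures. Then fit small-angle X-ray scattering with a vesicle model that includes instrumental smearing. Among formulations that show only vesicles, advance the one with the smallest radius standard deviation relative to its mean.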